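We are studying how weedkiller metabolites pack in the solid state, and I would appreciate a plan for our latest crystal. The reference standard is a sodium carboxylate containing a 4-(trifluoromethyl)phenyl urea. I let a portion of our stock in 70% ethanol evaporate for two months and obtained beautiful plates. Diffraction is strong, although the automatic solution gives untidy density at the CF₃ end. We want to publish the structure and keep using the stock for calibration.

Save the liquor and pause the calibrations. In a basic salt like yours, prolonged contact with aqueous ethanol can convert the CF₃ into a carboxyl group, and the product may crystallise beautifully. How often this happens is unknown. Routine disorder restraints could force a plausible CF₃ onto it, so settle the composition first.

Begin with high-resolution mass spectra in negative electrospray mode. Measure the dry standard, the liquor, washed plates and the stock individually. A shift of −23.998 Da signals replacement by COOH. If fluorine NMR is available, see whether the resonance near −60 ppm has diminished.

Next, refine with the fluorine sites empty. Carboxyl appears as a pair of maxima, coplanar with their carbon and its ring neighbour, subtending about 123°. A trio at about 106°, or a continuous band, supports CF₃ and permits a two-orientation model.

For carboxyl, assign two oxygens without restraints, use bond lengths and O···O contacts of 2.5–2.7 Å to help place hydrogen, and balance the sodium content. Publish under the corrected identity, and replace the stock if it has also converted.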